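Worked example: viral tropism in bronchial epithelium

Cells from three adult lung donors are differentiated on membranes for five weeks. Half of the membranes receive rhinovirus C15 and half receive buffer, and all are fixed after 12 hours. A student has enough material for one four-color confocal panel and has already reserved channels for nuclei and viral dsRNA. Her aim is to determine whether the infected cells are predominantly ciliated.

The remaining channels should go to FOXJ1, which establishes identity, and acetylated α-tubulin, which describes the state of the cilia. Tubulin alone is insufficient because infected ciliated cells may already have lost their apical staining, although they still express FOXJ1. They would be mistaken for another cell type.

The student calibrates FOXJ1 on each donor's buffer controls, then links dsRNA to individual nuclei through complete stacks with sections no more than 1 µm apart. She scores all FOXJ1-positive cells as ciliated and grades their tubulin independently as apical, dispersed or absent. An obvious tuft without FOXJ1 also qualifies, but is flagged. Cells showing neither are non-ciliated, and those she cannot trace are tallied separately. Each donor's result is the number of ciliated infected cells divided by the number of scorable infected cells, presented alongside the value from tufts alone.

This effect rests on few donors and is not found consistently across laboratories. She should confirm that tuftless cells make up more of the FOXJ1-positive population among infected cells than among uninfected neighbors or controls, since immature cells carry FOXJ1 too.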